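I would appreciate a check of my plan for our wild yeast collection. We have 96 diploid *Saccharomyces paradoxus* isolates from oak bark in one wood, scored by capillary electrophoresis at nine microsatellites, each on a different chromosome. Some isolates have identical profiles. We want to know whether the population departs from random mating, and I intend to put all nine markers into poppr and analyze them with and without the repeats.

Go ahead with all nine. A panel needs trimming when markers overlap or lie close together, as can happen when it was designed without a genome. The ten *Lecanosticta acicola* markers, for example, include two overlapping pairs. Such pairs stay together through meiosis and raise the standardized index of association, r̄d, even under random mating, so one member of each must go before clone correction. Your markers occupy nine different chromosomes, which makes shuffling them separately a fair model of random mating.

1. Assign multilocus genotypes using the complete panel.
2. Plot the genotype accumulation curve, and look for a plateau showing that you can tell strains apart.
3. Make a clone-corrected copy containing each genotype once.
4. Run `ia` with `sample = 999` on both versions, and give priority to the corrected result.

A significant r̄d here cannot be blamed on physical linkage. It could come from asexual growth, inbreeding or pooled lineages, so test within lineages if you have enough isolates. A nonsignificant value means that you have not detected a departure from random mating.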